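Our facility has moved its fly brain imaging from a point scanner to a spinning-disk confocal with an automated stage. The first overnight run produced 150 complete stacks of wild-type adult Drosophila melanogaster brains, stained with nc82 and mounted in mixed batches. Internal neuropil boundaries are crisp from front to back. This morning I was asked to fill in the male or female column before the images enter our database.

What I need is the anatomy that best separates the sexes, and changing microscopes does not move it. Outlining antennal lobe glomeruli is tempting, but it would leave avoidable mistakes. The arch, ring and lateral junction carry a stronger signal. Registration was needed to discover them, yet I can see them just by scrolling.

In each stack I will follow the mushroom body peduncle to the ring surrounding it, then find the arch crossing the dorsal protocerebrum above the central complex. Next come their meeting point, the lateral junction, and the pars intercerebralis region on the dorsal midline. All four are fuller in males. Their combined volume differs by roughly 40%, far more than it varies within a sex.

I should learn them from depth-matched slices of known males and females taken on this instrument. Since the evidence for almost error-free scoring comes from a single lab, I will also score a separate, coded set of known sex. If I miss more than the odd brain, I will check my landmarks, dorsal tears and antibody penetration.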